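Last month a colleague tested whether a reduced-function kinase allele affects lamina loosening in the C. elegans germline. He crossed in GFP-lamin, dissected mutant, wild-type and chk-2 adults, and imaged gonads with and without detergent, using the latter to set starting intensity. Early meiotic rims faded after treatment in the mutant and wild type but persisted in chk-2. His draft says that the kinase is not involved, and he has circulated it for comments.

Faded rims appear whenever lamin is held weakly enough for detergent to remove it, and a weakened kinase may leave sufficient phosphorylation for that. The same nuclei can still fail to redistribute lamin from rim to interior. His controls show that the extraction worked, but his conclusion goes beyond it.

The main revision is to treat the detergent-free gonads as an experiment in their own right. He should choose equatorial sections of mitotic and crescent-shaped transition-zone nuclei, reimaging if the interiors are lost in background. Mean intensities give Q = (rim − background)/(interior − background), and each gonad gives D = mean transition-zone Q/mean mitotic Q. He should then test mutant D directly against wild-type D, which should be below 1, with gonads as the sample units.

A shift toward 1 would implicate the kinase despite normal extraction. If D also matches, "no detectable effect of this allele" is defensible. The ratio's advantage has been seen in few genotypes, so his chk-2 images are a useful check that he can detect a defect.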